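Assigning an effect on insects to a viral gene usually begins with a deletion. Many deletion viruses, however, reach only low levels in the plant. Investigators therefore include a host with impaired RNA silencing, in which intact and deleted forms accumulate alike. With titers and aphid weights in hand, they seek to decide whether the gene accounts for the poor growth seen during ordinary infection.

Equalizing titer removes one difference but may introduce another. Deterrence and toxicity both depress growth, and the host mutation can determine which operates. Similar weights thus establish neither that the mutant behaves normally nor that the gene is inert. The comparison must be made between mechanisms.

Prepare six groups by giving each host genotype mock, intact and deletion treatments, and verify titers. For each group, weigh 24 or more day-old nymphs, allow five days of feeding, and reweigh. Relative growth rate equals (ln final weight − ln initial weight)/days. Next, transfer every group to healthy wild-type plants and measure the rate again, judging recovery against transferred mocks from the same genotype.

In parallel, obtain electrical penetration graphs, which reveal when an insect is ingesting phloem, from roughly 15 other adults per group. Record for 12 hours. Compare ingestion time with the corresponding mock across the whole recording and within each six-hour half, to catch late effects.

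Where growth is depressed, lower ingestion followed by recovery signifies deterrence. Normal or higher ingestion with no recovery points to toxicity. All other pairings are ambiguous, including recovery without reduced feeding.

The decisive step is comparison with intact virus in the normal host. When the deletion virus, at restored titer, reproduces that mechanism, the gene is dispensable as a trigger, though it may aid accumulation. When intact virus produces another mechanism only in the mutant, it has exposed a latent activity of the gene, which does not account for ordinary infection.

For confirmation, assay candidate deterrents and test whether resistance is lost in plants that cannot synthesize them. Also test plants expressing viral proteins alone and in pairs, since their effects can cancel, and include any overlapping protein shortened by the deletion.

The supporting evidence is narrow, identifies no toxin and does not address transmission, so mechanisms must be established for each host, aphid and virus strain. When only net performance matters, weighing suffices.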